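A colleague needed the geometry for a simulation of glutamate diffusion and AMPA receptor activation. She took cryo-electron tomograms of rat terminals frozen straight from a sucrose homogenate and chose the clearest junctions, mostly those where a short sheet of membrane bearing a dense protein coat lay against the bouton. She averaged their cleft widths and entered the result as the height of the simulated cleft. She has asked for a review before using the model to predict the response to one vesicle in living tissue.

The short sheets of membrane are what matter here. They suggest that the postsynaptic compartment has torn open, and such remnants can stay attached at about 40 nm where an intact synapse would have about 31 nm. A well-preserved protein coat is no assurance of correct spacing. Because these objects are thin, choosing the clearest images probably favored them.

The error would carry into the prediction. Once glutamate has spread across the cleft, its concentration scales roughly as one over the height. A cleft 30% too tall lowers that concentration by nearly a quarter, which could understate receptor activation.

I recommend rebuilding the input as follows.

1. Return to all the tomograms, including the thicker ones. With widths hidden, inspect each postsynaptic membrane in three dimensions and mark it open, sealed or uncertain.
2. If sealed compartments are scarce, image more from the same preparations. Both forms remain in the supernatant after 10 minutes at 800 g.
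3. Measure and summarize the groups separately. Diffusion needs the gap between facing surfaces, so take about 4–5 nm off any distance between bilayer centers.
4. Calculate open minus sealed within every preparation and look for a consistent offset. The sealed group, expected to lie near native spacing, is a control that went through identical handling.
5. Check that group against intact synapses measured the same way. If neither group matches, look into the buffer, tissue origin and measurement settings.
6. Set the model height from intact synapses or the verified sealed group. The open sheets can still inform the lateral arrangement of receptors.

She should not simply divide her average by 1.3. Support for that factor is slim, other isolation protocols may produce no widening, and my round figures are not tied to defined membrane landmarks. Her own comparison will give a better input.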